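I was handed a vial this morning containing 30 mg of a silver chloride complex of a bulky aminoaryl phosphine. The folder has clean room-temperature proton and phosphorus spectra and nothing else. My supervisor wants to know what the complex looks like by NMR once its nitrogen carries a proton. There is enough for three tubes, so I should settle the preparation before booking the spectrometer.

I must use HCl, and add it cold. My habit would be triflic acid, but silver is labile and can drop out as AgCl even near −70 °C, leaving the proton on phosphorus. HBF₄ is untested but probably no safer. Extra chloride seems to hold silver on the phosphine as an anionic dichloride, balanced by the ammonium group.

I will dissolve 10 mg in CD₂Cl₂ and take references at −70 °C. With the tube in dry ice, I will add 0.25 µL of 4 M HCl in dioxane per µmol of complex, then return it to the cold probe.

A shapeless phosphorus peak should not make me discard the tube. I will go to −60 °C and then −50 °C to bring out the silver splitting, stopping there to avoid decomposition. I want a proton-decoupled ³¹P doublet and an N–H near 10 ppm, confirmed by ¹H–¹⁵N HSQC.

The precedent is a single ligand, with the dichloride assigned by calculation, so I will repeat spectra at each temperature to learn where mine is stable.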